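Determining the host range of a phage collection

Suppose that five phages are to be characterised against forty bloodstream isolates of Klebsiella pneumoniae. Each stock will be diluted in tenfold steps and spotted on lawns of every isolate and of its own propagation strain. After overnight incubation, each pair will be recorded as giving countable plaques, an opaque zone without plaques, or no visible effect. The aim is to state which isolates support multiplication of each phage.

Plaque counts approaching those on the propagation strain establish a host. An opaque zone without plaques needs a further test. Most clinical K. pneumoniae isolates with this appearance do not amplify the phage, but some raise its titre in broth. Rejecting them all understates host range, and accepting them all overstates it. Every such pair should therefore be tested in liquid, at the cost of a day's culture and a titration.

1. Infect exponential-phase cells in LB at 0.1 phage per cell and measure the starting titre.
2. As precautions, prepare phage in cell-free LB, phage with its propagation strain, and the isolate alone.
3. Incubate for 24 hours at 37 °C and 110 rpm.
4. Remove the cells and titrate on the propagation strain.
5. Compare final and starting titres in independent repeats. Rises can be less than tenfold, so a reasonable criterion is a reproducible increase beyond titration error and any change in the cell-free control.

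Repeat the test if the propagation strain fails to amplify the phage. If the isolate alone yields plaques, identify the progeny before scoring.

Why the titre rises in these pairs is unsettled. The phage may produce progeny yet spread too poorly through a lawn to form plaques. Alternatively, broth may enrich a rare mutant or a phage that escaped restriction, or the isolate may release a prophage, and then the rise would not represent growth of the bulk stock. Where adaptation matters, spot dilutions of recovered and original phage on the isolate at matched titres. Plentiful plaques from the recovered phage alone justify reporting adapted phage. If neither forms plaques, the cause stays open and the broth result stands.

The uncertainty limits interpretation but leaves the procedure unchanged. Count reproducible risers as hosts under a separate heading, "amplifies in broth". Record the others as "no amplification detected under these conditions" and omit them from the host range.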